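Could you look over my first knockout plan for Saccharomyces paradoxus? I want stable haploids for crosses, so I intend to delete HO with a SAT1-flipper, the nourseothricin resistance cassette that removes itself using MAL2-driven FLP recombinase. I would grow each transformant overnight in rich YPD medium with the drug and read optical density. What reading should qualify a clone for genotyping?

Most people would genotype the densest cultures, but set no cutoff. In W303 Saccharomyces cerevisiae, cells with this cassette at SEF1 grow poorly in nourseothricin broth while growing on nourseothricin agar. That isn't established for your species or locus, but if it carries over, a cutoff would reject real knockouts.

Maintain the transformants on YPD agar with nourseothricin, trying 10 and 75 µg/mL for a dose that stops the parent, and genotype them by PCR.

Next, start a confirmed clone and the parent at equal density in YPD broth with 0, 10 and 75 µg/mL drug, and streak both on matching agar. Measure density the following day, and inspect the plates after two to three days.

If the clone thrives in broth at a dose that blocks the parent, adopt that broth. If it thrives under selection only on agar, maintain it there. Either way, choose the strains for your crosses by their PCR results.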